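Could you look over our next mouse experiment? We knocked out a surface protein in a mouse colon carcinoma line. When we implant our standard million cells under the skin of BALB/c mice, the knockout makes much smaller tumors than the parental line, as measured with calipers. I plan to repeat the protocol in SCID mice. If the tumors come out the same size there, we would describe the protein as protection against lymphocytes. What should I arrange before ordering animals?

Pilot both lines in SCID mice at a million cells and at 100,000, going lower if needed. In a permissive host, a large implant can let poorly engrafting cells catch up, so equal tumors would leave your question open.

Pick a cell number at which parental tumors form reliably, are easily measured, and differ from the knockout. Confirm in about ten fresh mice per group, adding a line with the gene restored. A deficit that restoration corrects shows a function independent of adaptive immunity, although protection from lymphocytes could contribute too.

To measure that contribution, implant both hosts with identical cell numbers. On a fixed day before humane limits are reached, subtract mean log10 knockout volume from mean log10 parental volume, and test the line-by-host interaction at each dose. Unmeasurable knockout tumors make the gap a lower bound.

Your interpretation becomes credible if the lines still match near the smallest reliable implant and diverge in BALB/c mice only as adaptive responses develop. Suitable numbers vary between lines, so publish all you try.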